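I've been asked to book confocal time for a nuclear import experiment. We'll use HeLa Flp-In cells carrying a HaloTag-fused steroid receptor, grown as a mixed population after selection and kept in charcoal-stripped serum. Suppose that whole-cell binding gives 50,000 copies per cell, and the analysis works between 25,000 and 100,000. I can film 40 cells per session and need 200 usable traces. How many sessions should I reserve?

Before dividing 200 by 40, I should ask why I expect a typical cell to resemble the average. All I know of these cells individually is that they survived a drug. When a mean falls inside an acceptance window, most of the values behind it can still fall outside, on either side.

With a narrow spread, six sessions would do. But if half the cells were negative, the rest would average 100,000, right at my upper limit. Only a little over a quarter of randomly chosen cells might qualify, leaving me far short.

I can't take single-site integration and resistance as evidence of clone-like expression. A difficult GPCR in a Flp-In pool can vary from undetectable to very high. Since the cause isn't established, I can only suspect the same of a steroid receptor.

For the provisional schedule, I'll fix the mean at 50,000 and calculate yields for negative fractions of 0, 0.25 and 0.5, with expresser coefficients of variation between 0.35 and 1.5. Before confirming it, I'll label one dish with a permeant Halo dye, image it beside parental cells and count every nucleus. After scaling the corrected intensities to 50,000, I'll find the fraction inside my window and book five sessions divided by that fraction, rounded up.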